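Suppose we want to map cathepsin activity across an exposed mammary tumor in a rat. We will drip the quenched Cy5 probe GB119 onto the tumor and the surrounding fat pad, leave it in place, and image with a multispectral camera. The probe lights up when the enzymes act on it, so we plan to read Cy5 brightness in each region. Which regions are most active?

Nothing gets rinsed, so intact probe remains, and a single Cy5 spectrum counts its faint glow too. On mouse flank tumor, activated GB119 is spectrally shifted as well as brighter. That rests on one unquantified example, with the cause unknown, so check it in your rats.

Record an intact reference from a tube and freshly treated skin, and an activated reference from tumor at peak signal. Subtract autofluorescence, unmix both alongside tissue and stage, and quantify only activated probe. Include an inhibitor-treated tumor site. Keep the intact component unless dropping it changes little, in which case use one baseline-subtracted dye spectrum.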